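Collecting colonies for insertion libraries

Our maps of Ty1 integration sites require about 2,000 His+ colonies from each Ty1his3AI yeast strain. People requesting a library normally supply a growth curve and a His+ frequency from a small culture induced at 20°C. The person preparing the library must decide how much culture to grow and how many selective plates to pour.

1. Ask how the supplied frequency was obtained. It applies only to that growth history, because the His+ fraction declines with doublings during regrowth.
2. Inoculate independent cultures from 30°C starters at 5,000 cells/mL, and give every strain about eleven doublings at 20°C. This keeps their histories comparable.
3. Collect in mid-exponential phase and plate immediately. This step matters most, since waiting until early stationary phase can reduce apparent rates around sixfold.
4. Get the required yield through volume: mL = 2,000/(frequency × viable cells per mL). Use a frequency measured under the same conditions, or the library may fall short.
5. Do not expand induced cells overnight at 30°C. That temperature suppresses new events without preserving the existing frequency.
6. If expansion cannot be avoided, plate one, three, and ten times the calculated amount. These brackets are only rough, so measure frequencies before (f0) and after (f1), count doublings (g) from colony-forming units, and calculate w = (f1/f0)^(1/g). Plan similar batches of that strain using f0 × w^g.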